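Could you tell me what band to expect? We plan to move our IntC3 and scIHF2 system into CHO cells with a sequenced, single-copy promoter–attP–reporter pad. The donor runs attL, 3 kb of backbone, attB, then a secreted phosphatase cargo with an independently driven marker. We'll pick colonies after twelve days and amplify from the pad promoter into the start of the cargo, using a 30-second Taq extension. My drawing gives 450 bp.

With CHO cells most people would worry about a rearranged pad, but your sequencing covers that. Your drawing, though, picks one of two available donor sites. What an enzyme pairs in nature is an uncertain guide once both enzyme and host have changed, and primers chosen for one pairing can be blind to another.

You get 450 bp if the cargo lands next to the promoter. If the plasmid opens at attL, your primers end up about 3.5 kb apart, too far for that extension, and a targeted colony looks empty.

I suspect you'll see many such blanks. In human cells, for unknown reasons, IntC3 favours attP × attL over attP × attB and inserts the entire plasmid. That rests on a single locus and cell line, so it needs testing in hamster cells.

Redraw the locus as promoter, attP, backbone, unused attB, cargo, attL, reporter. Test it with one pair from promoter to backbone and another from the cargo's far end to the reporter. Alongside, run your present pair and a backbone-to-reporter pair, to cover backbone-free and whole-plasmid attB insertions. Then subclone the positives and sequence both junctions to learn which route your cells use.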